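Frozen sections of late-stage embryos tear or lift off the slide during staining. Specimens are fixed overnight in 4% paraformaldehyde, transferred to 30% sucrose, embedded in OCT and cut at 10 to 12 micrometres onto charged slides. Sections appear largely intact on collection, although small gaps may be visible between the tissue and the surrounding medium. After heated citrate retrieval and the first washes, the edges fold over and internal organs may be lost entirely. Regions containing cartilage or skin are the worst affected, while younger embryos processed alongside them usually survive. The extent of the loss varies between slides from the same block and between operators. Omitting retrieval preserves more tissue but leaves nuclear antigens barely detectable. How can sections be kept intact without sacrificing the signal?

The likeliest cause is harsh retrieval acting on poorly attached sections. Dry the slides thoroughly and retrieve in citrate at 70 °C for 20 to 40 minutes in a water bath, letting them cool in the buffer. Then address the contributing factors in this order:

1. Cartilage and skin adhere weakly. Use fresh adhesive slides, such as Superfrost Plus Gold, and dry for 1 to 2 hours at 37 °C. Post-fix in 4% paraformaldehyde for 10 minutes and rinse before retrieval.
2. The gaps suggest incomplete infiltration, as older skin is a barrier. Open the body wall or bisect before fixation, then use 15% and 30% sucrose until specimens sink in each. Follow with 1:1 sucrose and OCT overnight, blot well, and leave in OCT for an hour before freezing.
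3. Operator variation points to handling. Cut at about −20 °C with a fresh blade, standardise drying time, and wash by lowering slides into jars without shaking.

Test adjacent sections from an existing block with current or improved drying, each at the current temperature and at 70 °C, and score retention and nuclear signal. Loss that still starts at the gaps implicates embedding.

If signal is weak, extend retrieval and permeabilise with 0.5% Triton X-100 for 15 minutes. For antigens that require boiling, retrieve the fixed tissue before cryoprotection, or use paraffin sections.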